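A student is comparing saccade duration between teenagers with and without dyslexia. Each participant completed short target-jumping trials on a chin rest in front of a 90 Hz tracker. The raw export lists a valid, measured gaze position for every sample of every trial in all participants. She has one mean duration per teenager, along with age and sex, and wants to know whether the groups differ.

1. What could a rushed comparison get wrong in experiments like this?

It could mistake tracking gaps for shorter saccades. This arises when one group loses more samples, even slightly more, and it calls for percent invalid as a continuous covariate.

2. Does that danger apply here?

It does not. Every sample is valid, so no saccade was broken by a gap, and a covariate that is zero for everyone adds nothing.

3. How should she proceed?

She should fit the usual `duration ~ group + age + sex` and report the group difference with its confidence interval.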